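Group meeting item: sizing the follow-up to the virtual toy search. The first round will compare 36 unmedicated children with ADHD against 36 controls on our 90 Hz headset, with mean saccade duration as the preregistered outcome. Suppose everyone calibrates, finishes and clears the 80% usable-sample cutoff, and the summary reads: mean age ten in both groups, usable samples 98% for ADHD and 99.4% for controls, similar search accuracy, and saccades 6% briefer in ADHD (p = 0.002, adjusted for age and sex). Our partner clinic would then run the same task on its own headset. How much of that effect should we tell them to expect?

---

Age, medication and dropout are poor explanations here, and similar accuracy argues against gross disengagement. A significant first estimate often shrinks somewhat, although preregistration limits that concern. The larger issue is what the headset and its software contribute to the measurement.

At 90 Hz, samples are 11 milliseconds apart, so a typical saccade spans only four or five, and 6% amounts to roughly three milliseconds. Coarse sampling alone largely averages out over many saccades. Removing invalid samples, however, does more than clean the trace: it can cut a saccade short or split it into two brief events. Discarding interrupted saccades also favors short ones, since long ones meet more gaps.

Both groups comfortably pass the cutoff, but the ADHD group loses 2% of samples against 0.6%, over three times as much. If the extra 1.4% is scattered, it touches about 6% to 7% of saccades. With a detector that splits events at gaps, that could lower mean duration by several percent, and by more if tracking fails preferentially during fast movement. This is the same order as the whole finding. If losses are mostly long blinks, or short gaps are properly bridged, the bias would be much smaller. The summary cannot distinguish these cases, and neither can the p value.

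The direct test is to impose the ADHD recordings' gap patterns on the control recordings, matching total loss and preserving timing relative to movement where possible, then rerun the same pipeline. Any follow-up should be sized on the difference that remains.

For now, the clinic should be told that none of the 6% can be counted on. A real difference is possible, but there is a substantial risk that most of it reflects tracking loss and would approach zero on a headset that handles gaps differently.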